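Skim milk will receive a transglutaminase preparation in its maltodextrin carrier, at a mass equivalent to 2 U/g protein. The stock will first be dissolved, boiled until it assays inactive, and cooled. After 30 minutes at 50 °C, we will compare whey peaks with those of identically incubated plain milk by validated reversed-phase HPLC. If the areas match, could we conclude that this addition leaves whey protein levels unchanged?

Comments: The draft identifies proteins by elution time after an enzyme addition. That becomes unreliable when a reaction makes new species that travel with the original ones. With active transglutaminase, whey peaks can grow despite monomer loss, probably because cross-linked products elute beneath them, and a different separation is needed.

That requires cross-linking to occur, however. This stock is inactive before it meets the milk, so no such products form. Matching areas would support unchanged whey levels within the method's precision, for this inactivated preparation. Proceed as drafted.

1. Incubate both milks together and prepare them identically.
2. Run the usual HPLC method with its standards.
3. Divide each whey area by its plain-milk counterpart.
4. Report ratios within repeatability of one as no detectable change.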